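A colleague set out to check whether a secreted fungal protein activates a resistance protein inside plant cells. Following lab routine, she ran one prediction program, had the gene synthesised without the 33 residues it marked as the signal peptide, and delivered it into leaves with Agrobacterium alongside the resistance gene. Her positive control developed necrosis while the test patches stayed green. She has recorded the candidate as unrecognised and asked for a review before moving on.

Obtain the complete spliced coding sequence and test the full-length protein beside a series of shorter deletions before rejecting this candidate. Predictions longer than about 30 residues deserve suspicion, because cutting only slightly too deep can destroy stability or recognition. The positive control cannot reveal that loss. Simply switching to full length is also unsafe, as certain effectors respond only after trimming.

Consult a second predictor, then build deletions of 20, 25 and 30 residues, along with any alternative site it suggests. For a deletion of k residues, amplify from coding nucleotide 3k + 1 through the native stop and supply a start codon. Compare these with the intact and existing constructs in a common vector, with and without the resistance gene, keeping the positive control.

Any version that repeatedly causes resistance-dependent necrosis supports recognition, though it does not locate natural cleavage. If all stay green, try resistant and susceptible host lines where possible. How often either design fails is unknown, so the record should say "unresolved" for now.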